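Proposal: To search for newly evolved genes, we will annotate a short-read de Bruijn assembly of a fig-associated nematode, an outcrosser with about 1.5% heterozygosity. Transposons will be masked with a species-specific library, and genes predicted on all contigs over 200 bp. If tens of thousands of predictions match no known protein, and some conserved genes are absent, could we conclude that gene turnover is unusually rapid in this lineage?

Review: Transposons posing as new genes are the standard objection, and the custom masking reasonably answers it. However, the proposal treats a reconstruction as an inventory, although it is pieced together from two differing editions of the same material. Where the editions disagree, reconstruction probably branches, leaving multiple partial copies that are hard to recognise.

Here those would be bits of allelic sequence, which can yield truncated predictions with no convincing protein match. These would be scored as births, and unassembled genes as deaths. Both errors favour the hypothesis, so the proposed result would not establish it.

The authors should allow for the fact that one small parameter change can shatter a heterozygous assembly, inflating it by about half with redundant fragments while removing real sequence. I ask for assemblies at several adjacent settings, judged against haploid size and heterozygosity from the raw k-mer spectrum. Reads should be mapped back and deduplicated, and depth and SNP density calculated, both overall and on contigs carrying the candidates. Extra length with deficits in both would indicate expansion, even if BUSCO duplication is low. Predictions without transcript or protein support should be counted in every assembly, since differences among assemblies of the same reads are technical. Turnover should be assessed only in a contiguous assembly that matches the k-mer estimates, using candidates with the expected depth and heterozygosity.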